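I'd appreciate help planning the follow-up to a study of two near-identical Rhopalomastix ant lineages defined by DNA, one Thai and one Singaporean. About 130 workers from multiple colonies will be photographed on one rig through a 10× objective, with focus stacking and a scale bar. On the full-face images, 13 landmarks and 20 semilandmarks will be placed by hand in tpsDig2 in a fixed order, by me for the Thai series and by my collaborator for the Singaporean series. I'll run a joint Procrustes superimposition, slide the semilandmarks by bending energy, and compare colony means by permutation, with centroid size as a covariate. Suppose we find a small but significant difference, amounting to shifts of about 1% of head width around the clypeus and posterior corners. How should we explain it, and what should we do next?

Each lineage is digitized by a different person, so lineage and observer are completely confounded. Random placement error would shrink in colony means, but a consistent difference in where two people put a point does not average away.

That bias could easily be large enough. For a head roughly half a millimeter wide, 1% is about 5 µm. Rounded posterior corners and indistinct clypeal margins are just the places where two careful people could differ by that much. Procrustes superimposition removes position, orientation and scale, while sliding only adjusts spacing along curves. Neither removes a different judgment of an anchor point or edge. The shared rig and size covariate do not help, and the permutation test will detect an observer difference as readily as a biological one.

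You can resolve this with the existing photographs. Agree on landmark definitions, conceal specimen identities, randomize the order and have one person digitize the whole set. Both of you should also digitize the same 20 to 30 images twice, drawn from both lineages, so that you can compare the size and direction of the observer shift with the original difference.

For now, the result cannot be attributed to the ants, because your digitizing habits could explain all of it. Redigitize first, and pursue a biological explanation only if the difference survives.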